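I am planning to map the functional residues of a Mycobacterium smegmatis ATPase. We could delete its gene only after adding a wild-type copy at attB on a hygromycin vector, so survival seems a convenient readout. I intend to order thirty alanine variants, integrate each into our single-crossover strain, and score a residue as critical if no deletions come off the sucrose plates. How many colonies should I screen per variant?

Hold the order until you know that survival depends on this ATPase. So far, you know that an extra copy helps you recover deletions. It might do that by helping mutants arise, compete or tolerate sucrose, in which case your map would say little about growth, however many colonies you screened.

Take the strain you already made and confirm that its only intact gene is at attB. Electroporate it with an empty kanamycin-marked vector for that site and, separately, with an equal mass of the same vector carrying the gene. Select with kanamycin alone under your intended assay conditions, and wait for late colonies. Identify hygromycin-sensitive clones, verify candidate nulls by PCR and Southern blot, and compare true swaps per microgram.

If only the gene-carrying vector exchanges, survival is a sound readout, and you can test your variants by the same swap. If both exchange readily, you have a viable null and need another phenotype for scoring variants. Very rare nulls need sequencing for suppressors. If neither exchanges, settle the question by regulated depletion.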